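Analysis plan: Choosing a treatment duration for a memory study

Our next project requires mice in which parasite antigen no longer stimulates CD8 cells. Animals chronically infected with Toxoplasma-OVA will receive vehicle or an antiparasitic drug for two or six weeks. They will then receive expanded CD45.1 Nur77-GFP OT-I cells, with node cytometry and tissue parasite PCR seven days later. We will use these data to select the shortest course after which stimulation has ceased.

Choosing the first course with low GFP and negative peripheral PCR could build the memory study on mice that still present antigen. Expanded cells can divide extensively in response to antigen yet show no extra GFP at day seven, and antigen may outlast detectable DNA.

The decision will therefore rest on division. Every arm will include identically treated, time-matched mice infected with the parental strain. Donors will receive CellTrace Violet immediately before transfer. Our endpoint is the percentage of CD45.1 donors within the dye-negative gate defined by host CD8 cells.

For each arm and node type, we will estimate D = mean endpoint with OVA − mean endpoint with parental infection, blocking by experiment. Vehicle arms must show a reproducibly positive D for the assay to count. A course will qualify only if D's upper confidence limit falls below a prespecified negligible margin in both draining and non-draining nodes, since either can be positive.

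Evidence on the reporter's failure is narrow, so we will also test whether GFP distinguishes the strains.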